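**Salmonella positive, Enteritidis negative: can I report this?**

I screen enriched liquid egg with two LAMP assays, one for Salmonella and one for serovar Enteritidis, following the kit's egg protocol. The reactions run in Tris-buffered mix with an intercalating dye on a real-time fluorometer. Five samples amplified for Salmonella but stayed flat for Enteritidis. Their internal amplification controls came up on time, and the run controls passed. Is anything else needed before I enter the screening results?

Most people would check the controls and enter "Salmonella detected, Enteritidis not detected", and that is right here.

The same pattern deserves more suspicion when LAMP is read with a pH indicator. Those mixes are barely buffered, and the reaction has to release enough acid to change the colour. In food extract, a single primer set may make product without getting that far, even though it works well on clean DNA. You would then validate each target in spiked egg and confirm negatives for weak or unvalidated targets by another readout.

Your instrument, however, follows a dye that fluoresces on binding DNA in a buffered mix. The signal requires no fall in pH, so there is no missed colour transition for a gel to uncover. Opening the tubes would only add a contamination risk.

Apply the kit's usual time cutoff, record the control results, and report Enteritidis as not detected in the portions tested. Send the five presumptive Salmonella positives through your normal culture confirmation.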